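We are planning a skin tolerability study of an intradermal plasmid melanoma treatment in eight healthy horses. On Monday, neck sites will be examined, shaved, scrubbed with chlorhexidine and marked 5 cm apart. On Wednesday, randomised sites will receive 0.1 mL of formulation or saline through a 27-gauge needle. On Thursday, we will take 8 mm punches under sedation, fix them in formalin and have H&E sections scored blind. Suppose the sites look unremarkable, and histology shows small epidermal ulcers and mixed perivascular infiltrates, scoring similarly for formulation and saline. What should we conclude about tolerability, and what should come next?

Matching scores would suggest that something common to both treatments injured the skin, which is weaker evidence than showing that your formulation is harmless. A 27-gauge needle can leave a narrow track and some inflammation, but is a poor explanation for ulcers beyond that track. A 0.1 mL bleb is unlikely to cause pressure necrosis or spread 5 cm to a control site. Biopsy handling can tear epidermis, but cannot produce an established inflammatory response.

Shaving followed by scrubbing is the more likely cause, although without uninjected skin you cannot be certain. Razor abrasions can be inconspicuous on pigmented horse skin, and Monday to Thursday allows only three days for repair. With a week or more, most superficial damage should have closed and much of the infiltrate subsided. As scheduled, preparation injury risks occupying the mild end of your scoring scale, exactly where a formulation effect would appear. Blinding and additional horses would not remove that background.

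You could therefore report no visible reaction and no detectable histological excess over saline at about 24 hours. Severe acute irritation would be unlikely, but mild irritation would remain unresolved, and this sampling time says nothing about delayed responses to plasmid expression.

Since you are still planning, replace the shave with clipping that leaves short stubble, completing it and the scrub at least a week before injection. Also take one punch per horse from a prepared but uninjected site, scored blind with the rest. Lesions there would implicate preparation or existing skin disease, while lesions confined to both injected groups would implicate the injection. If the background is quiet and formulation still matches saline, you can reasonably conclude that a single dose is locally well tolerated at 24 hours.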